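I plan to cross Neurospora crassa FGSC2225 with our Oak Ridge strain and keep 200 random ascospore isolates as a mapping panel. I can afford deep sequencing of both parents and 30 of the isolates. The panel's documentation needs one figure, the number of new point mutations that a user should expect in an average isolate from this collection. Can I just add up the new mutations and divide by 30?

New mutations in these spores will come largely from repeat-induced point mutation (RIP), which alters duplicated sequence in each parental nucleus before the nuclei fuse. Meiosis then deals every spore a mixture of the two genomes.

I remember that the FGSC2225 genome shows very little RIP even with a proficient partner. It gains about 5 point mutations per cycle, where proficient genomes average about 135. If I wanted a typical rate for a proficient genome, averaging these parents would give me roughly half the right figure, and I would have to count them separately.

But my figure describes an average spore from this particular cross. Those spores really do get about half their DNA from FGSC2225, so its small contribution belongs in the answer, whatever makes it small. Leaving it out would overstate what users will find in their tubes.

I'll pick the 30 isolates at random, call new mutations against both parents, and divide the total by 30. That mean goes in the documentation with its spread and the names of the parents.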